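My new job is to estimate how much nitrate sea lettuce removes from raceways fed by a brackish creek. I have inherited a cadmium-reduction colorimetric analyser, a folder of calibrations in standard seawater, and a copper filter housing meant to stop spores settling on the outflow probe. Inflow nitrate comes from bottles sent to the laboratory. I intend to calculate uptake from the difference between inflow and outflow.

That housing could masquerade as hungry seaweed. Creek thiols and chloride probably keep leached copper as Cu(I), which attacks the Griess diazonium intermediate and can erase half the signal or more. Calibrations in clean seawater would miss this. I will switch to a plastic housing with regularly renewed polymer filters. Before trusting any old readings, I will pass fresh outflow water through both housings at several salinities and normal standing times. If the percentage bias, 100 × (copper/plastic − 1), is negative beyond replicate variation, the old housing inflates uptake.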